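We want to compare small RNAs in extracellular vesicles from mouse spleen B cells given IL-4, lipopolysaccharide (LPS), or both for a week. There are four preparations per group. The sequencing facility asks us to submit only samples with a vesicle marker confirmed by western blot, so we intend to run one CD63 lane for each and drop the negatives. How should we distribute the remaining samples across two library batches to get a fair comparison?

Change the entry test before assigning batches, because CD63 could eliminate your whole IL-4 group even if it contains vesicles. With IL-4 alone, only CD9 of the three usual tetraspanins blots reliably. LPS makes CD81 strong, whereas strong CD63 is expected only with both stimuli. Screen every sample for CD9, using about 10 µg under non-reducing conditions, and require a signal above processed cell-free medium. The evidence for this pattern is limited, so pilot each group first. Then divide each group's passing samples evenly between the two batches.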